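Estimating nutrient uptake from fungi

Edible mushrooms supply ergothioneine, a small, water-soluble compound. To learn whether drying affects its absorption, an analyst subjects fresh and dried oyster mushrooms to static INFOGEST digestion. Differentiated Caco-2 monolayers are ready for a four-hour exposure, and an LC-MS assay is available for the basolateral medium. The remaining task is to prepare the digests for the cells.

The decisive choice is the filter cutoff. A 10 kDa membrane removes intact enzymes, yet its filtrate at 1:10 can leave cells viable by MTT while transepithelial electrical resistance (TEER) plunges. Leakage then passes for absorption. A 3 kDa membrane generally avoids this.

Process the mushroom digests and a water digest alike. Clarify them at 4,500 × g for 10 minutes and spin through 3 kDa at 4,000 × g for 60 minutes, keeping both steps at 4°C. Confirm ergothioneine recovery, filter at 0.22 µm, and freeze at −80°C. Dose washed monolayers at 1:10 in serum-free, phenol red-free DMEM.

Read TEER immediately before and after exposure, with medium alone as the control:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Dilute further unless both this result and viability reach 80% of control. Whether 1:5 is tolerated varies with the food. Because the evidence is narrow and laboratories disagree, pilot the fresh and dried mushrooms separately for the full four hours.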